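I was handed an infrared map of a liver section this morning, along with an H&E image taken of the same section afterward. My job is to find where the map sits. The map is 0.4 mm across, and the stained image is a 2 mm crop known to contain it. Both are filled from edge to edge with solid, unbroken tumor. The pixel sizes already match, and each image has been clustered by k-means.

The usual approach is to maximize mutual information between the cluster labels, and its flaw is that tissue lying on glass can count as agreement. On a whole slide, that pulls the match toward edges and holes, so I would label background in both images and use restricted mutual information to penalize tissue–background pairings.

Here, though, neither image contains any background. No candidate position can pair tissue with glass, and the correction would be zero everywhere. I will maximize plain mutual information as usual, then check the overlay of internal structures.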